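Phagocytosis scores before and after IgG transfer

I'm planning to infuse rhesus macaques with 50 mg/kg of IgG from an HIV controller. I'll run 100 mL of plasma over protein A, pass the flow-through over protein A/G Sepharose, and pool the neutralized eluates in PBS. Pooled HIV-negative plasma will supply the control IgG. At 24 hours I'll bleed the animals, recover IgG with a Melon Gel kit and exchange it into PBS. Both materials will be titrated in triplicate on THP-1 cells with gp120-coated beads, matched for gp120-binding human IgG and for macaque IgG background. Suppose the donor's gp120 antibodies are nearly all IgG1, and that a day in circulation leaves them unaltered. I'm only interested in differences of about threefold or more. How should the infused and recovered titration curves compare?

The main thing to check is whether your two purifications deliver the same antibodies. Protein A binds human IgG3 poorly, whereas Melon Gel retains other serum proteins and lets IgG through. Your A/G step recovers the IgG3, though, and the relevant antibodies are nearly all IgG1 anyway. A threefold shift would require a tiny subclass fraction to supply most of the activity and then be selectively lost, which is unlikely.

Melon Gel was designed for serum from common species and relies on the charge properties of IgG at the specified pH and low salt. Your antibodies are still ordinary human IgG, so they should pass through. Macaque contaminants may lower purity, but matching on gp120-binding human IgG corrects for yield. You have also matched the macaque IgG, which will be in roughly tenfold or greater excess and could compete for Fc receptors.

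Acid elution could create aggregates that are present only in the infused material. However, promptly neutralized IgG1 usually remains overwhelmingly monomeric, and the beads already present antibody multivalently, so a large effect is improbable.

I would expect the curves to nearly overlap, with similar peak scores and half-maximal concentrations well within threefold. The comparison is sound as planned.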